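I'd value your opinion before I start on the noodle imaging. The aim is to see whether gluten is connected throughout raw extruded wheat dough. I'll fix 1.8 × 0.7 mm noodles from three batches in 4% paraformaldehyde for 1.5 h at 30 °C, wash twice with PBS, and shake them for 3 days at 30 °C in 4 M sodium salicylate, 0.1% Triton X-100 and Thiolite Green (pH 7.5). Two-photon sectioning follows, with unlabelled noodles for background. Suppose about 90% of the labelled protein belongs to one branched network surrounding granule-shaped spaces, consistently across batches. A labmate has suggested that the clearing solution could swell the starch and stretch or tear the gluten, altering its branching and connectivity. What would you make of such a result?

Let's imagine that we report a connected network and turn out to be wrong. Unlabelled noodles only check background, and all three batches would share any processing artefact. So we are looking for a step that could join separate pieces of gluten, or hide them, every time.

We can start with your labmate's suggestion. Concentrated salicylate can swell and gelatinise starch, and it can loosen protein associations, so some distortion is plausible. But if we draw a net and inflate the spaces, the strands lengthen while their junctions stay the same. If we tear it, we get more pieces, which lowers the connected fraction. To mislead us, swelling would have to press isolated lumps into one branching structure throughout the noodle. That is unlikely when the protein has already been fixed and the expanding starch mostly moves things apart.

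Next we ask whether three days in salicylate and detergent could wash out the unconnected protein, leaving the network to dominate. Some soluble protein may go. But turning a true 50% into 90% would require losing nearly nine-tenths of the unconnected material while sparing the network. Fixation should penetrate a noodle 0.7 mm thick well within 1.5 hours, and fixed protein trapped among granules is unlikely to escape on that scale.

Finally, we could join strands optically, because two-photon axial resolution is roughly a couple of micrometres. That will close some small gaps and make the exact percentage depend on the threshold. It would hardly turn scattered islands into walls running around many granules tens of micrometres across.

We should therefore take the result as good evidence that gluten forms a largely continuous network throughout the raw noodle, and go ahead. We would quote 90% as the share of labelled protein connected at this resolution. Strand thickness and mesh size would need a swelling correction before being called native dimensions, but the conclusion about connectivity stands.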